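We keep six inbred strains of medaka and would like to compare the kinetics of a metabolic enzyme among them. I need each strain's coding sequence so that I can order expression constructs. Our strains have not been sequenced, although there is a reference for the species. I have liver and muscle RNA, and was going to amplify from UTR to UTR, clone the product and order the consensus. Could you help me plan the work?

The most useful change is to amplify all six strains with two different forward primers from day one. Inbreeding removes most allelic variation, but a fish can still have two first exons feeding the same downstream exons. When their 5′ UTRs differ, PCR can strongly favor one, and you could end up characterizing a minor enzyme form. Replicates with the same primer would give the same misleading answer.

1. Inspect the reference for repeated exons, extending many kilobases upstream. Identical repeats there may have diverged in your strains.
2. Put one forward primer in the 5′ UTR just before the start codon and another farther upstream, without overlap. Use them in separate reactions with a shared 3′ UTR primer, however well the first performs.
3. Process liver and muscle independently, since they may use different copies, and clone all sizes of product.
4. Begin with about twelve clones per reaction, keeping separate counts. For a 95% chance of catching a form at amplicon frequency f, you need ln(0.05)/ln(1−f) clones, or 29 for one in ten. Larger samples do not undo unequal amplification.
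5. Sort the clones by coding sequence and UTR together. An uncommon variant tied to a distinctive UTR points toward another copy. Search the other primer's set before calling a singleton an error.
6. Order a single construct when both primers support it and no alternative recurs beyond splice variants. Otherwise, hold the order, sequence that strain's locus and upstream region, and match each transcript to a copy or allele. Report all confirmed forms.

To learn which form a tissue mainly makes, use 5′ RACE from a shared exon. Survey the strains by copy-specific genomic PCR, confirming absences by sequencing. If you suspect that a strain lacks gene activity, test by complementation, since an intact reading frame does not prove function.

The evidence for such reversals is thin and comes from plants, so your primer comparison is the practical check in medaka. A very divergent copy could escape both primers.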